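Certain HIV integrase mutants are meant to reveal what the protein's binding to RNA accomplishes. I read that the same residues also bind the host protein INI1, so the mutants lose both partners, and their defects implicate only the shared surface.

My other reading concerns tails bound by 14-3-3 proteins. Deleting the last residue weakens binding, but also reduces the phosphorylation on which binding depends, so cell assays exaggerate the affinity loss. In each case, an unintended injury gets counted with the intended one.

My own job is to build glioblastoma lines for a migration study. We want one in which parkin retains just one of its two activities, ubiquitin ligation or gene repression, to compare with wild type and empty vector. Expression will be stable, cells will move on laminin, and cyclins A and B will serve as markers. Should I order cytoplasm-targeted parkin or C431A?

Ordering C431A means trusting that a residue serves only one activity. The cysteine would be my shared surface, and repression my INI1 or my missing phosphate. Indeed, C431S loses repression of cyclin mRNA, either directly or through turnover of other transcription factors. C431A is untested but probably no cleaner. My supposed repression-only line could lack both activities, and I'd attribute every difference to degradation.

I'll order the cytoplasmic version, with its cysteine intact and a nuclear export signal at the N terminus. Before filming anything, I'll confirm nuclear depletion and titrate wild type to the fusion's possibly much lower level. The line passes if both cyclin transcripts and cyclin A protein recover while cyclin B protein remains low. Since a tag can alter ligase activity, I'll check cyclin B ubiquitination too.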